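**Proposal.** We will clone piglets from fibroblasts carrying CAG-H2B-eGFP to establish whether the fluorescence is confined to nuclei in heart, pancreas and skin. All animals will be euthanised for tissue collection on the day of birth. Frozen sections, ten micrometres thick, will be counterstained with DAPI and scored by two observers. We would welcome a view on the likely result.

**Review.** This design pairs heavy expression of a functional protein with a very early readout, a combination that can conceal delayed injury. Indeed, pigs with this construct can seem well at birth and develop serious neurodegeneration at three to five months, probably because they make too much histone fusion. For a breeding herd I would request the dimmer, heterozygous ACTB knock-in.

To spoil a project, though, that illness needs animals that grow older, or a claim about their future health. This proposal has neither. Every piglet is sampled on its first day, and what might have happened months later cannot change where the label lies then.

I expect green fluorescence coinciding with DAPI in expressing cells. Proceed with the CAG construct, and score the frozen sections as described.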